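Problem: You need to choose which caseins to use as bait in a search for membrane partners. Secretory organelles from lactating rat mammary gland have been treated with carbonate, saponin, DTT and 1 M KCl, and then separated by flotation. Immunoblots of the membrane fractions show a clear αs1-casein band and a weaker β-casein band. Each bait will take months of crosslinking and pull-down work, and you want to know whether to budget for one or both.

Diagnosis: These blots cannot yet justify either bait. Even this harsh mixture leaves some luminal protein in casein-filled organelles, and flotation carries part of it along. The amount is small but can put a soluble protein on your shortlist.

Remedy: Repeat the extraction with saponin under conditions that disassemble casein micelles. Perform all steps at 4°C with protease inhibitors.

1. Dilute fresh organelles (100 µg protein) five- to tenfold, to a final 250 µl, using 0.1% (w/v) saponin, 0.3% (v/v) Tween 20, 20 mM EDTA, 5 mM DTT, 150 mM NaCl and 25 mM HEPES-KOH pH 7.4.
2. Allow 30 minutes for extraction, then pellet for 60 minutes at 110,000 g. Retain the supernatant.
3. Rinse the membranes in 10 mM HEPES pH 7.4 for 15 minutes and repeat the spin.
4. Suspend them in 0.5 ml of 150 mM NaCl, 2 mM EDTA and 25 mM HEPES-KOH pH 7.4. Combine with 1.5 ml of 80% sucrose in this buffer.
5. Top this 60% layer with 2 ml of 40% and 0.5 ml of 10% sucrose. Spin at 35,000 g for 15 hours.
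6. Unload from the top in 1 ml portions, expecting membranes in the upper three. Immunoblot every portion, the supernatant and the pellet against an unpermeabilised sample.

Verification: Accept the run only if calnexin floats and essentially all protein disulfide isomerase is in the supernatant. The improvement over carbonate is documented only qualitatively, without separating each ingredient's role, so keep the recipe intact. Tween 20 at 1% dislodges some of the αs1-casein you want to study.

Decision: Prioritise whatever still floats. In rat, this should be αs1-casein, of which a fifth or a little less typically pellets with membranes. Expect β-casein to be undetectable in the gradient, making it a poor first bait, although weak binding in vivo is not excluded. Retention does not guarantee a protein partner, because the casein could bind lipid directly.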